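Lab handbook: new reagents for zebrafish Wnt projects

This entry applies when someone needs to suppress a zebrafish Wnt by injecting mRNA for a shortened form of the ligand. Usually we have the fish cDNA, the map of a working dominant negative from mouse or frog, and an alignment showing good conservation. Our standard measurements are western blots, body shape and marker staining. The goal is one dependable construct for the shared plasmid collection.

Clone several neighboring endpoints and keep the one that both accumulates and demonstrably inhibits.

1. Make the aligned stop, one roughly 12 residues upstream, and others as funds permit. Copying a single endpoint is unreliable, because shortening can have opposite effects in different orthologs. The conserved cysteine does not predict the winner.

2. End each protein on native sequence, since extra residues can abolish activity.

3. Inject one clutch with matched mRNA doses, including full-length ligand and the established inhibitor. These show what excess and reduced signaling look like.

4. Blot for a common epitope, divide by the loading control, and compare with full length. Poor accumulation warns of a weak reagent.

5. Score a marker that responds differently to the two references, because body shape may suffer either way. For Wnt11 in frogs, the distinction is absent versus bilateral pitx2c. Establish an equivalent for your fish ligand.

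6. Attempt wild-type rescue to support specificity, and size experiments from the selected construct's pilot, as potency may differ from the original's.

This advice rests on human WNT11 and frog Wnt11b alone, so let your own comparison decide. Skip it for constructs already validated in our fish.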